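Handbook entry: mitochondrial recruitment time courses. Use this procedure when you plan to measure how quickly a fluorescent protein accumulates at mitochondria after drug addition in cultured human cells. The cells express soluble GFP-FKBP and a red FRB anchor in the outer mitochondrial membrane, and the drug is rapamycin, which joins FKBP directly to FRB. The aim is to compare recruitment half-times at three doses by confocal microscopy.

Mask-based scores miss recruitment when a protein collects beside an organelle, as tagged RalA does beside mitochondria in CCCP-treated human cells. Here the reporter binds the very anchor that defines the mask. The two labels end up nanometres apart, far below confocal resolution, so intensity inside the mask is the right measurement.

1. Image both channels before and after adding rapamycin or vehicle, keeping the settings fixed so that intensities are comparable.
2. Subtract the background measured in a cell-free area, since it would distort the ratios.
3. Threshold the red anchor in every frame. Mitochondria move, and the mask must follow the binding sites.
4. Divide mean GFP intensity inside the mask by mean GFP intensity in the whole cell, which adjusts for differences in brightness between cells.
5. Plot this ratio against time, and find when it reaches halfway from baseline to plateau. This separates the speed of recruitment from its extent.
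6. Average the half-times within each independent experiment, because cells in one dish share a treatment, and compare those averages across the three doses.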